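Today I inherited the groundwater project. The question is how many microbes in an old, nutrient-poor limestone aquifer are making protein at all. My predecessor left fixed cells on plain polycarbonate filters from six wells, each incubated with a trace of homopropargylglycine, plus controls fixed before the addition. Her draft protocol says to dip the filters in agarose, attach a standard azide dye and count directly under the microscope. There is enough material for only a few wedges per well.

I should click these filters bare, use picolyl azide and count the cells on glass. Starved cells will hold little label, and the draft could make them look dormant. Its agarose dip would about double the background, possibly by retaining dye, while its less efficient azide might reveal only half the cells I could otherwise see. Adding more of that azide would not rescue them.

Each wedge will get 300 µl of fresh copper mixture with 5 µM Alexa Fluor 488 picolyl azide for 30 minutes, dark and at room temperature. Three water washes and 10 minutes at 37 °C follow. Any agarose for CARD-FISH can go on after that.

To shed roughly two thirds of the background, I will dry the wedges cell-side down on 3% gelatine-coated slides and lift the membranes away. I will try an exposure near two seconds, hold it constant, and require DAPI overlap and under 2% positives in killed controls.

This advice rests on little replication, in seawater. I will spend one wedge checking recovery and inspecting the peeled membrane before committing the rest.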